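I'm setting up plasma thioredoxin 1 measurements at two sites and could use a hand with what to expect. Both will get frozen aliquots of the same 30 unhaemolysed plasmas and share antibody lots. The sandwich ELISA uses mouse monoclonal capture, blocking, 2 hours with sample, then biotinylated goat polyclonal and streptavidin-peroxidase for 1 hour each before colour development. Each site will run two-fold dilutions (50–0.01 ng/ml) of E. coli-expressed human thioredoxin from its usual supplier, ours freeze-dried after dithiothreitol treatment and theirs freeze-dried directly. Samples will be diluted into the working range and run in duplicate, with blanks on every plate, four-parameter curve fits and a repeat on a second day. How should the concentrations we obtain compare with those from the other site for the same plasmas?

Expect the two sites to rank the plasmas similarly, but don't count on the same concentrations. The likely pattern is a roughly constant ratio between sites, whose size and direction you will have to measure.

The plasmas and antibodies are shared, so the main thing left to differ is the calibrator, and every result is expressed relative to it. Would the two preparations really behave differently? For this protein, they well could. Human thioredoxin 1 has five cysteines and readily oxidises in air, forming internal disulfides, disulfide-linked dimers through Cys73, and larger species. Material treated with dithiothreitol before drying is likely to start out more reduced and monomeric than material dried directly. Your monoclonal capture antibody depends on one epitope, which oxidation or oligomerisation may alter or hide, while captured oligomers may also bind more detection antibody. Equal masses therefore need not give equal signals, and any difference in how the suppliers assign protein content adds to that.

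The error passes straight into the results. If your standard gave twice the signal per nanogram, for example, a plasma reading 10 ng/ml at their site would read about 5 ng/ml at yours. Duplicates, blanks, good curve fits and second-day repeats would not expose this, because each site could be precise on its own scale.

Before using the plasmas, exchange standards and run both dilution series on one plate, alongside a diluted plasma pool. Parallel but displaced curves give you a conversion factor for those lots, whereas nonparallel curves mean that one factor won't do. A nonreducing gel can show whether oligomer content differs. The simplest fix is for both sites to use one lot of standard, reconstituted identically and frozen in single-use aliquots, with a shared plasma control on every plate. Your concentrations should then agree within ordinary between-laboratory variation.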